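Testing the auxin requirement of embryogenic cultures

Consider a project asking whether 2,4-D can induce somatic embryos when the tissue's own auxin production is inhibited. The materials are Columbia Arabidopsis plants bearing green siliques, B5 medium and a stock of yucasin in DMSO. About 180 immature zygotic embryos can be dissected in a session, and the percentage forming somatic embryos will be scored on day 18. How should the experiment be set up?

Design it to measure survival as well as embryogenesis. The obvious procedure, dissecting directly onto yucasin, kills all such explants at the bent-cotyledon stage, and dead tissue cannot reveal what embryogenesis requires. Explants that spend their first day without the inhibitor survive well enough to be scored. Since neither outcome is assured at every dose, begin with a comparison.

Prepare B5 with 4.5 µM 2,4-D and divide the session's embryos into three lots. The first receives yucasin immediately. The second is precultured for one day without yucasin and then receives the same dose. The third receives matched solvent, for example 0.1% DMSO, throughout. Replate all lots on day 1, and count living explants on days 7 and 18.

Survival determines the next step. Loss of all three lots points to handling, medium or solvent. Loss of both yucasin lots calls for a lower dose or fresh stock. If all live, preculture is unnecessary at that dose. If the first lot alone is lost, adopt the preculture and judge the inhibitor's effect by comparing the second lot with the third.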